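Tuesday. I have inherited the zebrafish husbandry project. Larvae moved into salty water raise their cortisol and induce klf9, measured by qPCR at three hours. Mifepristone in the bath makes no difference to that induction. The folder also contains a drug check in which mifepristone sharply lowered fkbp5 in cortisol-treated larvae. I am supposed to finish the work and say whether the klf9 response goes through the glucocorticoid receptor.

Above all, I need to see mifepristone stop cortisol from inducing klf9. The fkbp5 check cannot tell me that. If klf9 plateaus at much less cortisol, whatever signaling escapes the drug could keep it fully on while fkbp5 collapses. I don't know their relative sensitivities in these larvae.

So I'll measure both at three hours across a cortisol series, going down until klf9 matches untreated siblings. Placing the inhibited fkbp5 value on its own curve gives me the leftover cortisol equivalent. That needs to land at the foot of the klf9 curve.

Next I'll pick a bath dose that maximizes klf9 and covers the internal cortisol reached in salt, then raise mifepristone until klf9 is near baseline, provided the larvae stay healthy. The final groups will be vehicle, salt and cortisol, each with and without drug. I'll also knock down cortisol synthesis and measure what remains, since a remnant might suffice.

If I can't block the cortisol group, my summary will say that blockade was unproven and the receptor may still contribute.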